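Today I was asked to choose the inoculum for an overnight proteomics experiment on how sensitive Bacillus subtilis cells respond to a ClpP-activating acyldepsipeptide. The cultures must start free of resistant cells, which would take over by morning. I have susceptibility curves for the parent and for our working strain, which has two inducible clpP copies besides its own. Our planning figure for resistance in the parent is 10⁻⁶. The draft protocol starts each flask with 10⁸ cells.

I should assume those flasks would each contain about 100 resistant cells. Extra copies may buy nothing, because one copy's assembly-defective missense subunits can lock healthy ClpP into dead complexes. Starting with 10⁴ cells lowers the expectation to 0.01.

Nor can I count the copies as equals. Drug-induced native expression can overwhelm the others, making native mutants highly resistant and added-copy mutants moderately so. I'll blot both strains under all four combinations of drug and inducer. Since this rests on little evidence, I'll also measure our strain's resistance frequency before allowing larger inocula.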